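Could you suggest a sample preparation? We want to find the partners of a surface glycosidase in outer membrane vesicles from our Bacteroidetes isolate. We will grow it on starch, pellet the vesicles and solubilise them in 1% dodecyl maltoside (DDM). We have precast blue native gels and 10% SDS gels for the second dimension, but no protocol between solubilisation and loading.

Start from what solubilisation releases. Freeing a target by dissolving its support puts that support into the sample, beyond the reach of a clearing spin, and it may hamper the analysis that follows. Your support is a membrane, and its lipid possibly explains why these extracts can streak. Loaded directly, your enzyme might appear to have no distinct partners.

I would clarify and then wash by ultrafiltration, which can resolve otherwise hidden complexes. Save an untreated aliquot. To the remainder, add nine volumes of chilled native sample buffer containing 0.5% DDM, and concentrate to the starting volume on 100 kDa regenerated cellulose. Check that the enzyme hasn't entered the filtrate. Assay protein again, add Coomassie G-250 at a quarter of the detergent concentration, and load promptly beside an equal amount of untreated protein to see whether your isolate benefits.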